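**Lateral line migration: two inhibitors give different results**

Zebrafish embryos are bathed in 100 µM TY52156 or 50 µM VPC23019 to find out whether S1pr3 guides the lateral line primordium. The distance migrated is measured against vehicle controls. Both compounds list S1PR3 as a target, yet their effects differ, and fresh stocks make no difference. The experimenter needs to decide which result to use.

**Likely cause:** The listed targets are mammalian. In zebrafish embryos, 100 µM TY52156 acts selectively on S1pr1, whereas 50 µM VPC23019 appears to inhibit S1pr1, S1pr2, S1pr3a and S1pr5a. Neither treatment isolates S1pr3. Adding JTE013 to exclude S1pr2 is also unreliable, since at 50 µM it does not rescue overexpression of that receptor.

**Remedy:** Assign each drug's targets by seeing which receptors' overexpression defects it prevents.

1. Identify the S1P receptors expressed in and around the primordium.
2. Prepare mRNA for each zebrafish receptor, including those the drugs supposedly spare. Leaving these out would hide broad activity.
3. Inject each mRNA into a separate group at the one-cell stage. Begin with 150–300 pg for s1pr1, 20 pg for s1pr2, and 300 pg for s1pr3a or s1pr5a.
4. Adjust each amount until it produces a reproducible phenotype. A receptor without a scorable phenotype cannot be assessed this way.
5. Divide each group among vehicle and the antagonists at the concentrations above. Treat from 5.5 to 24 hours post fertilization.
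6. Divide the number of affected embryos by the number scored in each condition. A clear fall relative to vehicle indicates rescue.
7. Select a drug and dose that rescue only the intended receptor's phenotype. If none does, rely on genetics for that subtype.
8. Repeat the migration experiment and confirm the result genetically, for example by transient CRISPR knockout.

**Dose:** Do not assume that dilution restores mammalian selectivity. A dose near 1 µM, estimated from mammalian binding constants, is 50 to 100 times below the working concentrations. Lower doses may work, but they need the same validation.

**Limits:** These assignments rest on sparse phenotypic evidence without binding data, and they cover only the four zebrafish receptors named. Receptor divergence and poor uptake are untested explanations. JTE013 could be active with another schedule or readout.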